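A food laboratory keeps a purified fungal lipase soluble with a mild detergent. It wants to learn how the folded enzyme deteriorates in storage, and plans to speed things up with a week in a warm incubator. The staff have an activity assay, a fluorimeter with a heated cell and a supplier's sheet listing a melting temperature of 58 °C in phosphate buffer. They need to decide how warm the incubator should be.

Most people would subtract a safety margin from 58 °C and allow a little for additives. To see why that can fail, consider what sets the melting temperature, Tm.

For two states in equilibrium, let K = [unfolded]/[folded]. At Tm, K = 1. Treating the unfolding enthalpy ΔH as constant, the van 't Hoff relation gives ln K = −(ΔH/R)(1/T − 1/Tm). The unfolded fraction, K/(1 + K), is therefore

f = 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]),

where temperatures are in kelvin and R = 8.314 J/mol/K. Taking 300,000 J/mol for illustration, f is 2% ten degrees below Tm, 13% five degrees below and 50% at Tm.

Now add detergent. If it binds the unfolded state preferentially, K rises and Tm itself falls, possibly consuming the whole margin. Thus wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold, which melts near 49 °C without detergent but 37 °C in 0.75% CHAPS, needs a hold near 25 °C. CHAPS is the probable, though unproven, cause. If detergent prefers the folded state, Tm rises instead. Evidence is sparse and mixed, so the lipase's shift must be measured.

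1. Unfolding changes the surroundings of tryptophans, so record their emission from 20 to 95 °C in the final formulation and a detergent-free control.
2. Plot the barycentric mean wavelength, Σ(wavelength × intensity)/Σ(intensity). Locate the first transition's onset and its steepest point, Tm.
3. To keep f small, incubate 10–12 °C below the formulation's Tm, going lower if needed to clear the onset.
4. Compare activity with a −70 °C reference on days 0, 1, 3 and 7. Rapid loss suggests too much heat.

Because cooling can reverse the equilibrium, surviving activity does not establish that the enzyme remained folded. Aggregation is a separate process, so its absence does not establish that either.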